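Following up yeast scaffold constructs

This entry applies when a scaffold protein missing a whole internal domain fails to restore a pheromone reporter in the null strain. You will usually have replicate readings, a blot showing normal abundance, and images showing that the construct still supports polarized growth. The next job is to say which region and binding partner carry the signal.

1. Record only "mutant inactive in reporter assay," because large deletions can silence intact neighbors despite normal abundance and polarization.
2. Delete consecutive blocks of 10 to 25 residues throughout the domain and both flanks, to locate what is required.
3. Express fragments lacking the domain, since an active one proves it dispensable.
4. Replace required blocks with length-matched scrambled or unrelated sequence, because restored activity indicates a probable spacer. Score signaling and polarization independently, as their needs may differ.
5. Consider partners last, because their binding sites must fit the finished map.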